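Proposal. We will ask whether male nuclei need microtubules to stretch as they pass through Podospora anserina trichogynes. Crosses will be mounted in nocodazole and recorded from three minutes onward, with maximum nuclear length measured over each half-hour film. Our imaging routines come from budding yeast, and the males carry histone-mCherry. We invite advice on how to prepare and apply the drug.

Review. With the strength left open, it is likely to default to one established in another system. Responses have thresholds, and a target that needs more can appear wholly unresponsive. Clusters of the enzyme CaMKII are an example: a spin that pellets the alpha form leaves most beta clusters behind, probably because they are smaller or less dense, so beta seems not to cluster.

Your equivalent of the gentle spin would be the yeast dose of about 50 µM. If bundles outlast it, nuclei could stretch normally, and you would dismiss microtubules without having removed them.

Please budget for much more drug. Podospora bundles can endure 175 µM, whereas about 350 µM can dismantle them almost immediately. This has no established explanation and is not a uniform finding, so add a pilot. Dissolve nocodazole at 10 mg/mL in DMSO, and dilute it just before use to about 44, 88, 175 and 350 µM, inspecting for crystals. Use tubulin-GFP trichogynes, whose bundles are thicker than those of vegetative hyphae. Adopt the lowest dose that clears them by three minutes, and include equal DMSO and a washout in the final experiment.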